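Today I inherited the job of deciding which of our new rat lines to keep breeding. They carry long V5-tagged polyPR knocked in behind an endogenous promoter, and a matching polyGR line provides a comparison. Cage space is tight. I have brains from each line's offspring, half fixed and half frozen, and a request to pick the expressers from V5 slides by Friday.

Those slides could make me discard good lines. In mice, long polyPR at native expression can be invisible to tag and PR antibodies alike, although matched polyGR is obvious. That evidence is narrow, so I need to check our rats directly.

I will run RT-qPCR on shared sequence outside the repeat and a sensitive PR immunoassay on brain sonicated in 2% SDS, using wild-type and polyGR rats as negative controls. Lines with transcript and specific lysate signal stay, however blank their slides. Negative lysate calls for checking assay sensitivity and repeat integrity.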